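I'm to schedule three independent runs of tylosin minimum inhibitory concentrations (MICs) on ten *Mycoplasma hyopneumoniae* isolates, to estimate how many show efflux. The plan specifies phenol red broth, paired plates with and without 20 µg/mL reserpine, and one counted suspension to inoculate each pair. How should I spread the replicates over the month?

Unequal inocula would be the usual worry, but each pair shares a suspension.

What catches my eye is that one arm sits for days in an extra drug, while my measurement relies on those cells staying well. Sustained treatment can wear cells down in ways that resemble its intended action. I remember that adult mouse hypothalamic neurons deprived of an inhibitory receptor subunit can die, probably from overexcitation, making a lesion look like changed signalling.

For me, weakened bacteria would mean less acid, lower apparent MICs and too many efflux calls. Three runs would just repeat the bias.

And 20 µg/mL reserpine does inhibit this species, whatever other mycoplasmas tolerate. In the few strains checked, 5 µg/mL spares growth and still drops some MICs several hundredfold. So week one goes to antibiotic-free cultures at 0, 5, 10 and 20 µg/mL with matched solvent, comparing colour timing and daily colony counts for 96 hours. I'll book one replicate in each remaining week, provisionally at 5 µg/mL, and go lower if that dose delays growth.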